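A drop of enzyme-activated probe glows faintly on healthy skin before any enzyme has touched it. Left unwashed, it registers as activation and weakens tumour contrast, unless intact and activated probe are separated by their spectra.

Frozen leaves present a related overlap. Emission from photosystem II trails into the band used for photosystem I, exaggerating the energy passed between them. Investigators must choose the least contaminated wavelength and fit the remaining contribution.

Each measurement assigns a mixture of light to one source.

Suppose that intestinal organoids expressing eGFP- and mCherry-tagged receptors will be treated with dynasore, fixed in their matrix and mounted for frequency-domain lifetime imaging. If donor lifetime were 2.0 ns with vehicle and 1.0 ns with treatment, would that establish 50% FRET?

That calculation also presumes a single emitter. Leftover drug would correspond to the unwashed probe, and its light, like the leaf's spectral tail, could be read as transfer. Dynasore fluoresces broadly and, in fixed cell cultures, can resist rinsing and reduce apparent eGFP lifetime to about 0.7 ns. Retention in organoids is unproven, but could explain the entire drop.

Unlike the two spectral cases, this mixture has no validated fitting correction, and treated donor references are unreliable because expression varies. Test first by processing bare matrix, unlabelled organoids and donor-only organoids with drug or vehicle. Replace dynasore if it appreciably brightens the blanks or shortens donor-only lifetime. Claim FRET only with clean controls, supported where possible by a fall in acceptor anisotropy under polarised donor excitation.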